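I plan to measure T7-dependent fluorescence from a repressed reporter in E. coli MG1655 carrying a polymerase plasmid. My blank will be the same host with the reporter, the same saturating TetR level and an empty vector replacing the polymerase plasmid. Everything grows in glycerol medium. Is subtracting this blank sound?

Best answer: A suppressed condition used as zero can conceal real activity, making you subtract too much. Volunteers asked to stop aiming during reaching tests probably carry some strategy into those supposedly strategy-free trials. But that trap requires the suppressed activity to exist in the control.

With T7 promoters, even saturating repressor leaves a leak, equal to the operator's coefficient times polymerase level divided by the core's activation constant. A blank relying on TetR alone would contain it. MG1655 has no T7 polymerase gene, though, and your empty vector adds none, so that term is zero. What remains is autofluorescence and any host transcription, which you want removed. Subtract the blank as planned.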